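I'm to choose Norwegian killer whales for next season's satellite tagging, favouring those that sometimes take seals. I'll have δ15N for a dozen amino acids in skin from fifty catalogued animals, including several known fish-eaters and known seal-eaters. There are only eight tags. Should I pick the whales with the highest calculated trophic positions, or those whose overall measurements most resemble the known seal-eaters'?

Ranking would reduce each animal to one difference between two signals, and then ask that number to reveal a small change. When the supposed reference moves along with the indicator, subtraction removes part of what I'm looking for.

Here the reference is phenylalanine, which itself appears to rise with mammal-eating. An occasional seal could vanish in the subtraction, and I'd spend tags on herring specialists.

For broad placement, proline is plausible in this population's skin, with TP = 1 + (Pro − Phe − 3.1)/4.5. It has a patchy record in other labs and can misrank species, so I'll check it against our known diets and compare only these skin samples. It still won't reliably find occasional seal-eaters, and threonine offers no rescue in skin.

So I'll go by resemblance. I'll cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage. I'll see where the known animals fall, allowing for about a quarter to be misplaced, and draw my eight candidates from the cluster richest in seal-eaters.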